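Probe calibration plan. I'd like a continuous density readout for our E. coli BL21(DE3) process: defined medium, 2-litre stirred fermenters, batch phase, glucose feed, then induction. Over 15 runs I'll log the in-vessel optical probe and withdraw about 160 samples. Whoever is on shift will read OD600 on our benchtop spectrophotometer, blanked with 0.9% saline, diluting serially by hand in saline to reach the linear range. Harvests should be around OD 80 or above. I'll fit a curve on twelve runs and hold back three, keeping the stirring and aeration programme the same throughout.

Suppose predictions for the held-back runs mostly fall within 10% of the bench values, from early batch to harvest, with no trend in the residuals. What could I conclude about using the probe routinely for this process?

Your reference is one possible weak point, because reading OD 80 takes a dilution of a few hundredfold, and operators will differ. But that error is already included in your held-back comparison. If it were large enough to spoil the calibration, you would not get agreement mostly within 10%. A bias shared by everyone could remain, but the probe would still reproduce the OD scale you already use.

The probe also responds to bubbles, antifoam droplets and changes in cell scattering after induction. Could it simply be following the gassing programme? Bubbles alone are very unlikely to mimic growth from early batch to OD 80 in three separate runs, and substantial uncorrected interference should produce residual trends around feeding or induction. You see none, and any repeatable contribution is absorbed into the curve.

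You could reasonably conclude that the probe is fit for routine monitoring of this process, giving bench-equivalent OD600 usually within about 10% over the tested range. Keep an occasional bench check for drift or fouling, and recheck the calibration if you change the stirring, aeration, medium, strain, product or vessel.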